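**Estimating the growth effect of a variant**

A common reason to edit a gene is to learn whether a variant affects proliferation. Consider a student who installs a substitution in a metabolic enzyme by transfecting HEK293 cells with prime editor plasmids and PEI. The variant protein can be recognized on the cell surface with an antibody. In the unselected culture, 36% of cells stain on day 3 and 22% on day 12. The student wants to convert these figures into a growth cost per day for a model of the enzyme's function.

These two readings cannot supply that cost. Edited cells differ from their neighbors both in genotype and in how much transfection mixture they absorbed. After PEI delivery, even a neutral edit can become rarer beyond 72 hours. A setback of d doublings converts a starting fraction p into p/[p + (1 − p)2^d], so a single missed doubling would explain the whole change in this example. Toxicity is the probable cause, although the evidence is sparse and indirect. The variant could also be harmful, and the following procedure separates the possibilities.

1. Continue sampling the original culture every three days to see whether it settles. Express retention as the late fraction over the early fraction.

2. Sort positive and negative cells, and let both recover. This is the essential step, because it removes the difference in recent stress.

3. Combine positives 1:1 with the negatives, and separately with parental cells. Sample replicate mixtures every three days for twelve days.

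4. Plot ln[f/(1 − f)] against time, where f is the positive fraction. The slope is the growth rate difference that belongs in the model. A slope near zero points to delivery as the source of the original decline.

5. Verify that signal still tracks genotype. Here sequencing serves that purpose. With a transgenic reporter, compare cultures with and without selection for a linked marker to reveal silencing.

When positives are too scarce to sort, try less toxic reagents and compare yields on a matching late day. If necessary, integrate the guide and editor using piggyBac, with P2A-linked puromycin resistance and uninterrupted selection, and check that this outperforms transient delivery. Choose the CAG promoter, as CMV can give weak editing after integration. If editing is still low after about a week, examine editor expression before changing the guide. Before any cloning, apply excision-only transposase and thymidine kinase counterselection to the whole pool, and establish by quantitative PCR that the transposon is gone.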